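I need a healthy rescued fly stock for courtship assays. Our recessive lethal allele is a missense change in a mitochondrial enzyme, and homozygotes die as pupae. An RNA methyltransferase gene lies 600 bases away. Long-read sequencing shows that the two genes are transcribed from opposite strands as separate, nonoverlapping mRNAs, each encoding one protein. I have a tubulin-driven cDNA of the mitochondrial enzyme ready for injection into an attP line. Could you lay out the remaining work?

Adding the methyltransferase just because it lies nearby would give your flies extra copies of a gene that you have no reason to replace. A second coding sequence belongs in a rescue when both proteins come from one message, since a point mutation can then reduce both through RNA stability or translation. Your genes make separate, nonoverlapping messages, so that route is absent. Go ahead with the single cDNA.

1. Verify the plasmid by sequencing, inject it, and confirm integration at the attP site by PCR. Obtain an empty-vector insertion at the same site as a control.
2. Backcross the allele and both insertions into the wild-type background used for your assays. Five or six generations is customary, and it matters because courtship is sensitive to background.
3. Cross the transgene into the balanced mutant stock and intercross. Identify mutant homozygotes by the absence of the balancer marker, and confirm them by genotyping.
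4. Count all emerging adults. If balancer homozygotes die and every offspring carries the transgene, full rescue predicts that one third will lack the balancer. Divide the observed fraction by one third to estimate rescue. The empty vector should yield no mutant adults.
5. Record malformed animals before choosing any for behavior, so that selection does not hide incomplete rescue.
6. Compare courtship latency and the fraction of time spent courting with those of matched wild-type males. Keep age, rearing and time of day the same, and score blind to genotype.
7. Compare wild-type flies carrying zero, one and two transgene copies with the corresponding empty-vector controls, to see whether excess enzyme does harm.

If survival, morphology and courtship match wild type, keep the line as your baseline. If they fall short, look first at transgene expression and at other mutations on the mutant chromosome.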